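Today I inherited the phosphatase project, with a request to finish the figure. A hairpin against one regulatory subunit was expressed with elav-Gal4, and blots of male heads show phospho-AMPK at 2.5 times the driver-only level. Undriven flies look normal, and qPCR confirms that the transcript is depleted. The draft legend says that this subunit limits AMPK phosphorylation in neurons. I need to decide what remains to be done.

These bands come from flies that both lost a transcript and expressed a hairpin. Hairpin expression alone can apparently double or triple the signal, and neither qPCR nor undriven flies can separate the two. That evidence is limited, so I will measure it here.

I will cross elav-Gal4 to a matched luciferase hairpin and two hairpins against unrelated genes, rearing and blotting everything together. The figure should show knockdown divided by luciferase, with a confidence interval. Unless the knockdown clearly exceeds those controls, the legend's claim is unsupported.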